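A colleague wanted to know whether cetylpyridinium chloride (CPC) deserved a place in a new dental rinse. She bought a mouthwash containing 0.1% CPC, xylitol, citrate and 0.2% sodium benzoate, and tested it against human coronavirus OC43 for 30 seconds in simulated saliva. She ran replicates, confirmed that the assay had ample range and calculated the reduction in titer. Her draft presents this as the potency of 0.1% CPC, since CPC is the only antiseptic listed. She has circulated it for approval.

Review: The measurement supports a claim about this mouthwash, but the conclusion about CPC should be withheld. The draft assumes that other ingredients could matter only by adding activity. Benzoate can subtract it, enough to leave something like a hundred times more infectious virus. Replicates and assay range offer no protection, because every tube contained the same preservative. We could end up rejecting a good active.

The essential addition is a test of CPC by itself. I suggest this order of work.

1. Review the complete formula for aromatic or hydrophobic anions. By mM = 10,000 × percent (w/v) / molecular weight, sodium benzoate (144) comes to about 14 mM and CPC (340) to about 3 mM, so the leading suspect is in large excess.
2. In one session, test the mouthwash, 0.1% CPC, CPC with 0.2% sodium benzoate, CPC with any other suspect and preferably a CPC-free vehicle. Keep the pH, saliva, final concentrations and timing alike.
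3. Remove the antiseptic immediately afterward by size-exclusion spin column. Measure recovery and leftover cell toxicity for each preparation to define its usable range.
4. Express each outcome as log10(control titer / treated titer), with controls handled the same way. Conclude that there is antagonism if an addition shrinks the reduction by more than the replicates vary. Should both members of a pair fall below detection, retry them more dilute or more briefly.
5. Confirm that the reassembled ingredients behave like the purchased product. Otherwise, consider additional interactions or a CPC content that differs from the label.

Meanwhile, the draft should name the formulation and explain that CPC alone is probably stronger. It should offer no corrected value. The effect has only modest in vitro support from a single strain of a different coronavirus, and the proposed micelle mechanism is less secure still. Step 2 will show whether it holds for OC43.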